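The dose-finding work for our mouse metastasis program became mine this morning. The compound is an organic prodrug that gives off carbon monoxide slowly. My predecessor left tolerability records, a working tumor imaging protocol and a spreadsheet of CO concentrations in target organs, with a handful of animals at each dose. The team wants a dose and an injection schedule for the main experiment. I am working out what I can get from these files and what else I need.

Each spreadsheet value comes from a large endogenous CO pool plus whatever the prodrug left at sampling. That addition may be smaller than ordinary differences between mice, even when treatment works, so I can't make an increase my entry requirement.

I need a tumor-bearing pilot with weekly imaging, setting each dose against its matched CO-depleted product and comparing schedules at equal weekly totals. My rule, written first, will pick the lowest tolerated dose that slows growth meaningfully, with a 95% confidence interval excluding no effect. Organ CO will simply be reported.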